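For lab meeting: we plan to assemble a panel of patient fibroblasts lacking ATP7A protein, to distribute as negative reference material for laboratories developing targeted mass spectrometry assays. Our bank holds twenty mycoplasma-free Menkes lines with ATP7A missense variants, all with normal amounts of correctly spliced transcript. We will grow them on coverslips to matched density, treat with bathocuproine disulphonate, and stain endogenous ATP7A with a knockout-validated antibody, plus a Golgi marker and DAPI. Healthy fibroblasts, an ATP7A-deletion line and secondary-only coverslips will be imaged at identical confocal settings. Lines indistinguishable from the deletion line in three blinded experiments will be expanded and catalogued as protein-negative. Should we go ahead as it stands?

The catalogue would claim that these cells contain no ATP7A detectable by targeted mass spectrometry, so the screen has to support that claim for the material actually shipped. Antibody specificity and background are covered by the knockout validation, deletion line and secondary-only coverslips. Matched density, fixed settings and blinding deal with most imaging bias.

The genotypes, however, make true absence unlikely. Missense alleles with normal amounts of correctly spliced transcript should be translated. Some products will misfold and be degraded rapidly, but degradation usually leaves a residual pool. Protein retained in the endoplasmic reticulum is spread over a large area and can sink into background, whereas the same amount concentrated in the Golgi would be visible. A substitution could also weaken antibody binding. Neither effect would hide the protein's other tryptic peptides from a mass spectrometer.

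Bathocuproine disulphonate adds a further difficulty. Its purpose is to lower copper so that ATP7A gathers in the trans-Golgi network, but copper can also influence the protein's stability and the folding of some variants. Chelation could therefore reduce or disperse the signal in precisely the marginal lines being selected, and that protein could return during expansion in ordinary medium. The size of this effect in these lines is unknown, and the healthy control cannot establish it. Three blinded repeats would reproduce all of these errors faithfully.

The plan should not go ahead as it stands, because it carries a substantial risk of distributing ATP7A-containing cells as negatives, leading recipients to mistake real signal for assay interference. The panel should instead be built on deletion lines, starting with the one in hand, provided its deletion removes the sequence encoding the target peptides. Any line, including a missense candidate, should be catalogued only after targeted mass spectrometry of the expanded, unchelated material finds none of several peptides spanning the protein, with the detection limit stated.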